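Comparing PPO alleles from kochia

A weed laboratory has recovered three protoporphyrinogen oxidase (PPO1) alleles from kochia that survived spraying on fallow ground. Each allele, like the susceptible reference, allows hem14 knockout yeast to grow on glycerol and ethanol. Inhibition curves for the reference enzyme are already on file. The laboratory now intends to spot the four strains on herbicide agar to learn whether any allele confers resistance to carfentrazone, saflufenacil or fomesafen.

Growth indicates resistance only where the susceptible reference fails. A single medium dosed near the enzyme IC50 rarely ensures this, because cells may require hundreds of times more and pH affects herbicides in opposite directions. Titrate the reference in twofold steps at pH 3 and pH 6, then adopt nearly complete inhibition for each compound. Provisional starting points are 100 µM at pH 6 for carfentrazone and 500 µM at pH 3 for saflufenacil. Some potent inhibitors, including fomesafen, may work at neither pH and must be assessed on enzymes or plants.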